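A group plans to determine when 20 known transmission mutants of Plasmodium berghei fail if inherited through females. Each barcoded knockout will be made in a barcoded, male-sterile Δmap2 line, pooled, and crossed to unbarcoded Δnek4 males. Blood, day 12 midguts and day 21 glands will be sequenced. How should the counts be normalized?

Every comparison here rests on a mutation installed to block one process, and such changes can also block others that use the same parts. Prolines intended to exclude the final shape of the viral protein gB also cost it its starting shape, probably because the two share a straight helix.

Similarly, Δmap2 may matter beyond male fertility. Limited evidence shows its barcode steady at 50% in blood, but reduced and variable in oocysts and sporozoites, possibly through abnormal sporozoite development. Dividing by total reads would mask losses and could misdate them.

The group should add a few neutral barcoded controls to the pool and compare each target's ratio to those controls with the same ratio in blood, leaving background reads out. Since arithmetic cannot remove genetic interactions, it should also build the pool in Δhap2, and confirm in a pilot that the background stays near half of all reads in every replicate at both mosquito stages.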